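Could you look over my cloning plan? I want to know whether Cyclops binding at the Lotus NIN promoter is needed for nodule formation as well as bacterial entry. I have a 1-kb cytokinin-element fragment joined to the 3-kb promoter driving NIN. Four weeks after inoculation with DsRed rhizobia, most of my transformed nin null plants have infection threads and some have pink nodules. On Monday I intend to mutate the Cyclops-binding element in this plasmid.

Replace the enhancer fragment first. Amplify about 5 kb, keeping roughly 2.4 kb upstream and 2.2 kb downstream of the 472-bp core. Your 1-kb version supports nodulation only marginally, so the mutation would remove nodules along with threads and make the element seem essential for both. With the longer fragment, expect root hair threads to disappear while nodules still form. Confirm that the intact long construct approaches wild type for each process, then mutate it. Count nodules whether or not they contain DsRed bacteria, since uninfected ones answer your question.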